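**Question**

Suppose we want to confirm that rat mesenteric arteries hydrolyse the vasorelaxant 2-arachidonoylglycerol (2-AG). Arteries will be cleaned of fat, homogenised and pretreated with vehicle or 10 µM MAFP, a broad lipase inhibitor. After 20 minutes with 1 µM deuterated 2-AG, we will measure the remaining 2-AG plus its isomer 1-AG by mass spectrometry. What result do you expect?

**Model answer**

A high inhibitor concentration invites the question of whether the drug affects the readout by another route. Where it does, both effects get assigned to the target. In phenylephrine-contracted arteries, MAFP above 30 nM reportedly causes relaxation itself, which can mimic an enhanced 2-AG response. That is why myography uses 30 nM for 40 minutes.

This confound, however, needs a contracted vessel whose tension is being measured. A homogenate has no tone to lose, and the instrument measures labelled lipid. Inhibiting several hydrolases is also acceptable, since the question concerns hydrolysis as a whole.

Use 10 µM as planned. Expect little substrate to remain with vehicle and considerably more with MAFP, and read the difference as MAFP-sensitive hydrolysis.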